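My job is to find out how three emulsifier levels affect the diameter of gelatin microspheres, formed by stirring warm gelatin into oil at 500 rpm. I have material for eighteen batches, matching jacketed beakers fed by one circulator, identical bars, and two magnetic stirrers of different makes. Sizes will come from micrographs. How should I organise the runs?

Temperature is everyone's first worry with gelatin, but the shared circulator covers it. Less obviously, I have two supposedly equivalent ways of performing the step that determines my result. If I replicate a condition using only one, its peculiarities become part of the answer and never show as noise.

Circadian recordings with a few faint cycles behave like this: timing them by different landmarks can reverse a treatment's apparent effect, probably through a bias common to the replicates. My stirrers are those landmarks, and a careless allocation could put the emulsifier levels in the wrong order.

For PEG-PLGA, nominally identical stirring on two models can leave mean diameters about a third apart. I only suspect it for gelatin, but equal settings, close repeats and a back-of-envelope speed argument can't clear the machines. I'll make three batches of every level on each stirrer, which uses all eighteen. Then I'll fit log(mean diameter) = formulation + stirrer + interaction, with batches as replicates, check the trend within each stirrer, and report the two separately if they differ.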